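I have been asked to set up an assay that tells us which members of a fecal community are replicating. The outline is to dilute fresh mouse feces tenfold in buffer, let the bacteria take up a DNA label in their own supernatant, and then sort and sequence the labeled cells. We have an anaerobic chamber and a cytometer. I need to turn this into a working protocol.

My first question is whether anything will copy DNA in that tube. Native supernatant sounds faithful to the gut, but at this dilution I should expect essentially no labeling. It probably cannot support replication, although the cause is unsettled. Extra buffer is unlikely to help, and longer sorting cannot recover a missing signal.

I will mix the supernatant 1:1 with reduced BHI containing hemin, which retains some native material while labeling about as well as pure broth. Washed cells go in at 1:10, with 20 µM EdU, for three anaerobic hours at 37°C. Then I will fix in 40% ethanol, click on a far-red azide and counterstain with SYBR Green.

I need a clicked no-EdU tube for background and a pure-broth tube for diagnosis. If only pure broth labels, I will suspect my medium. The ratio rests on limited work in healthy mice, so for other material I will try 0, 25, 50, 75 and 100% broth and keep the lowest that matches pure broth.

My report must say replication potential, because I am supplying the growth conditions.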